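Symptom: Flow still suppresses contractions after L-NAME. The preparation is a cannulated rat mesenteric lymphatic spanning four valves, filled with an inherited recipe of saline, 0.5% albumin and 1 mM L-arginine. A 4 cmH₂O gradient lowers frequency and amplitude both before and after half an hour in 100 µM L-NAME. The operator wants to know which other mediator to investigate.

Likely cause: Arginine competes with L-NAME, so nitric oxide synthesis may be continuing. Do not infer another mediator yet.

Remedy: Move the blockade to fresh, unsupplemented two-valve segments, recording flow responses before and after 100 µM L-NAME. Most segments this short respond without help. Merely omitting arginine from four-valve vessels usually leaves nothing to block, probably because they receive too little shear. Reserve the supplement for work requiring length. Do not escalate to 1 mM L-NAME, which weakens pumping even without flow.

Check: Supporting data are few, so confirm that your short segments respond first.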